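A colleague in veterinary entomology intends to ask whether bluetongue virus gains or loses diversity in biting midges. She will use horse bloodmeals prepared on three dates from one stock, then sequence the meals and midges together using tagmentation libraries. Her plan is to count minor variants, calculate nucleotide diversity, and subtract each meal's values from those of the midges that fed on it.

The design is sensible, but it takes each meal's diversity on trust. With chikungunya in sheep blood, some batches produce a surplus of low-frequency G>U calls that raises both of her measures severalfold. That does not establish the same behavior for bluetongue in horse blood, but it justifies a check that needs no new sequencing. Her library method is no assurance, since the chikungunya surplus appears without acoustic shearing. An inflated meal would overstate a loss in the midges or mask a gain.

She should subsample meals and midges to a shared depth and compare the frequencies of all twelve substitution types, keeping the three dates separate. If G>U is about equally low everywhere, her subtraction can go ahead unfiltered.

If one date stands out for G>U, its baseline is doubtful, although the comparison will not reveal why. An unaffected meal from another date is the first replacement worth trying, without being a proven cure. I would approve the plan with this comparison added ahead of the diversity calculations.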